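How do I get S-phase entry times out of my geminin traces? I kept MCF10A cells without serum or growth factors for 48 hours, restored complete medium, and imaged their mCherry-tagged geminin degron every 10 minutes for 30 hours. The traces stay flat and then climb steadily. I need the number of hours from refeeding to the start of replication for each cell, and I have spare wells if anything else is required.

Most people would simply report when the climb begins. After starvation, that calls entry about an hour early, because APC/C-Cdh1 switches off before synthesis is detectable. The two roughly coincide in cycling cells.

Film spare wells, pulse EdU for 10–15 minutes while many cells are entering S phase, and fix immediately. Bin cells by time since onset, and find the delay at which median EdU stays above G1 background. Entry is onset plus that delay, minus refeeding time. Until you have calibrated, use one hour as a stated assumption, since the evidence for it is limited.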